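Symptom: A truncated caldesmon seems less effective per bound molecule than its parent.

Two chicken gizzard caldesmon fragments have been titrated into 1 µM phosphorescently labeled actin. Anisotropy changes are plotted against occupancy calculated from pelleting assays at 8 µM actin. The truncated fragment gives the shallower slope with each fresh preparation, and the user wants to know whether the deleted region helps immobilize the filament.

Possible cause: Less fragment may be bound than calculated. Apparent Kd and Bmax values can fail at another actin concentration for one construct while holding for its relative. A twofold overestimate of occupancy halves the slope, however often you repeat the experiment. Depletion correction is still required, but it addresses an error in the opposite direction.

Remedy: Repeat the cosedimentation of both fragments at 1 µM actin across the entire titration. Copy the optical assay's label, buffer, temperature and any phalloidin. Scale a 25 µl reaction to 200 µl to preserve the pellet size. Divide moles of bound fragment by moles of pelleted actin, and replot the response against that measured ratio.

Interpretation: If the slopes now agree, occupancy explained the difference. If they still differ, check turbidity and FRET between separately labeled filaments for bundling before crediting the deleted region. Any response plateau you observed directly remains valid.

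Limits: Evidence for this failure is limited, and no general correction factor exists. Reuse old constants only where they reproduce that fragment's measured binding.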